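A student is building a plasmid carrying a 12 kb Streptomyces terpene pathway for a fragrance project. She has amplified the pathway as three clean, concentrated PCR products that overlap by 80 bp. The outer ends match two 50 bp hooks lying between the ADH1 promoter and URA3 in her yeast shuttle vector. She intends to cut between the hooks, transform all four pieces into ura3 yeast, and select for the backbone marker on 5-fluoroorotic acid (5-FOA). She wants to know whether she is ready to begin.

**1. When would hooks of this length be a concern?**

They can fail when yeast must retrieve a rare fragment from total genomic DNA, probably because they recombine too inefficiently. Only about 130 bp fits between promoter and URA3. For such a job, one can flank the whole cassette with roughly 1 kb arms and still cut between promoter and gene, gaining homology while keeping selection against empty vector.

**2. Does that concern apply to her experiment?**

It does not, because her inserts are concentrated PCR products. The cells receive plenty of the correct molecules, each with homology at its ends, and overlaps of 50–80 bp are routinely sufficient under those conditions. Longer arms would mean extra work for little gain.

**3. What should she do next?**

She should proceed as intended, mixing fully linearized vector with roughly equimolar inserts and plating on selective medium with 1 mg/ml 5-FOA. Reclosed vector expresses URA3 and kills its host. She should then check every junction by PCR and sequence a positive plasmid, since amplification can introduce errors.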